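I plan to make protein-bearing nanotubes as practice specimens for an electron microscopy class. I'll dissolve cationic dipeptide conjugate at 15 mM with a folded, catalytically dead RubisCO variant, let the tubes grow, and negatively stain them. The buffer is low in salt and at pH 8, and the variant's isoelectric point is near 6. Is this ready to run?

Most people would ask whether the protein will be attracted to the tubes, but at pH 8 it is negative and they are positive, as you want.

More interesting is that your cargo sits among loose subunits while its carrier forms. Subunits can disrupt a function that the assembled material leaves alone, and these monomers do inhibit working RubisCO. For that to cost you anything, however, there must be activity to lose. Your variant has none, and the students need only something to stain and focus on.

Go ahead with the single mixture. Dissolve the peptide with the protein, give the tubes time to form, and prepare your grids as planned.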